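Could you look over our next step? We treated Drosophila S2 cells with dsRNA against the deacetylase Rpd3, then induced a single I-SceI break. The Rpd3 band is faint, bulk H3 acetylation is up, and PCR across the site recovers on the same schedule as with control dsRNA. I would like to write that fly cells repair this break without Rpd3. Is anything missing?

First find out whether Rpd3 still reaches the cut. One break needs so few molecules that your faint band could supply it.

Run ChIP beside the cut for Rpd3, acetylated H3, total H3 and IgG, sampling before induction, at its end and through late repair. Subtract IgG from percent input, then divide knockdown Rpd3 by control wherever control clearly exceeds background. Effective depletion keeps occupancy near background and acetylation per H3 elevated throughout. If Rpd3 arrives, even late, call the requirement unresolved and repeat these measurements using a degron.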